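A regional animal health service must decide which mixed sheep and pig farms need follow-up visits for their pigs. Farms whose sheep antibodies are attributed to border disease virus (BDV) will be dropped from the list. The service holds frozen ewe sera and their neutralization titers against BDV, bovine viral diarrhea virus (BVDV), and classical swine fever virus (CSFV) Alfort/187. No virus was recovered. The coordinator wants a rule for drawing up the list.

Titers reflect how well antibodies recognize each test strain. Antibodies against a CSFV-related ovine pestivirus can rank genotype 2 CSFV first, BDV second, and genotype 1 Alfort/187 lower still. Omitting genotype 2 therefore makes BDV win and drops the very farms needing visits.

Retest all sera in parallel, adding two genotype 2 strains and ideally the ovine virus. Calculate R = highest genotype 2 titer ÷ highest BDV or BVDV titer. If R is at least four, refer the farm for official CSFV exclusion. Drop farms only when BDV consistently leads everything fourfold. Evidence is limited, so seek confirmatory sequences at lambing.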